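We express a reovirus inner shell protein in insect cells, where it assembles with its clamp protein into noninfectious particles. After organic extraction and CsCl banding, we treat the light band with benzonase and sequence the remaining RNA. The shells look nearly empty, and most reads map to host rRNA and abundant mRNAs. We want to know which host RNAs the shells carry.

The usual approach calls every surviving RNA cargo, but cellular RNA can survive this purification without any capsid. For transcript i, the band contains a shell-associated amount S_i plus a background amount B_i. With totals S and B, sequencing gives counts per million:

Particle CPM = 10^6 × (S_i + B_i)/(S + B).

Nearly empty shells make S small, so this profile can be mostly background. To measure that background, process equal numbers of capsid-free cells identically, ideally three times, and collect the same gradient position even if it looks blank. Assuming expression leaves the background unchanged:

Mock CPM = 10^6 × B_i/B.

Dividing gives:

Enrichment = (1 + S_i/B_i) × B/(S + B).

Pure background therefore scores at most about one, however plentiful its reads. Start by requiring eightfold enrichment and adjusted p below 0.01 in edgeR. The second factor also depresses real cargo, so check amounts by RT-qPCR on equal fraction volumes. Unenriched RNA could still be captured nonselectively. To establish enclosure of enriched RNA, test whether opening the shells makes it nuclease-sensitive, treating the mock alike.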